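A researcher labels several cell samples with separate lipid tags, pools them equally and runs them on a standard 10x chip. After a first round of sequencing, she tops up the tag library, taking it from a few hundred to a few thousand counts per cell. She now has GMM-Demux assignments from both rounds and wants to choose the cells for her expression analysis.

**1. Should she assume the deeper assignments are better?**

No. Beyond an optimum, added depth can make GMM-Demux and HTODemux discard more singlets as doublets. The true doublet rate was fixed at capture, so extra doublet calls are suspect. Most callers work well from roughly 100 counts per cell, although noisy libraries may need more.

**2. How can she test the calls?**

She should calculate the expected fraction as D × (1 − Σp²), with D about 0.8% per 1,000 recovered cells and p each sample's share. She should then subsample tag reads in triplicate at several levels from 0.1% to 50%, running two callers on identical barcodes there and at full depth. A rise beyond expectation signals overcalling. This test matters because the evidence is limited and establishes no universal optimum.

**3. Which labels should she use?**

She should favor deMULTIplex2 or CellBouncer's demux_tags, which tolerate depth well. Any replacement needs checking for missed doublets and excess unassigned cells. Default hashedDrops can leave singlets unassigned, whereas relaxing its threshold or using hashSolo can let doublets through.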